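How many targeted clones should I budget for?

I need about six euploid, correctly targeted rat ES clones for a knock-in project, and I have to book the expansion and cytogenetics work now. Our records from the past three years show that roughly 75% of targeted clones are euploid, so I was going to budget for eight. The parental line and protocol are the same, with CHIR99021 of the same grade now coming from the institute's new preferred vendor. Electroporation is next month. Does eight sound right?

Eight relies on a rate obtained with your previous CHIR99021. Material from another vendor can double aneuploidy or worse in as little as three passages, even though the grade matches and the cells thrive. You could need roughly 1.5 to 3 times as many clones. There is too little evidence to predict which vendors are affected, so get a fresh rate before booking.

Leave your parental stock frozen and obtain some of the previous product. Thaw one karyotyped vial, grow half in each inhibitor for at least three passages with everything else equal, and have about 55 G-banded metaphases per half scored blind. For euploid fractions p₁ (previous) and p₂ (new), from n₁ and n₂ metaphases, the loss is p₁ − p₂, with a 95% margin of 1.96 × √[p₁(1 − p₁)/n₁ + p₂(1 − p₂)/n₂].

Unless p₂ meets your injection standard and that interval excludes a loss you would reject, do the targeting with the previous product and unexposed cells.

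Then budget 6/p clones, using the fresh fraction for whichever product you choose. A fraction of 0.75 means eight, while 0.40 would mean fifteen. This assumes that clones follow bulk euploidy and gives six only on average, so add spares and karyotype each before injection.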